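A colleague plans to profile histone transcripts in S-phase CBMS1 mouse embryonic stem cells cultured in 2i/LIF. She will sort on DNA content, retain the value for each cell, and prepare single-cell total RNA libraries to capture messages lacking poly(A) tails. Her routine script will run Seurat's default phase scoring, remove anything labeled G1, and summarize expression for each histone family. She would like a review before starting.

The removal step needs to go. When such cells are verified as S-phase by DNA and scored without other phases, Seurat calls most of them G1. The small numbers called S and G2/M sit in early and late S respectively. Her histone profile would rest on a minority of the replicating cells she collects.

She should attach the DNA values to the count matrix, select S-phase cells from those values, and summarize histones across all that pass normal library checks. Plotting labels against DNA will expose false G1 calls in mid-S. If she keeps the scoring for reference, she should also make sure its human gene symbols are mapped to her mouse genes.

Is this sure to work? She can rely on DNA-based selection to stop the labels from costing her real S-phase cells, since they no longer decide anything. As a repair for the labels themselves, symbol mapping is only worth a try. It isn't established to correct them, and she would need to repeat the plot against DNA to judge it. I recommend proceeding with the G1 filter deleted and the cells chosen by DNA content.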